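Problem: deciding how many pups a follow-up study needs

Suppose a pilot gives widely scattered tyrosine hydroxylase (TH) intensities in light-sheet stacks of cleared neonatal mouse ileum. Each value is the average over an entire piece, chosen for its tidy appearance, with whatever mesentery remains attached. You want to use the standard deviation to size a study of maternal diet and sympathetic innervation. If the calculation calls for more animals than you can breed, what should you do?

The standard deviation comes from entire pieces selected by appearance, so it may reflect differences in which structures were measured as well as differences between pups. Tidy pieces of cleared neonatal mouse ileum can have patches with no outer wall or myenteric plexus. The axon bundles that enter from the mesentery also give off intense fluorescence. These features are known from pictures of the tissue, which do not tell you how much scatter, if any, they add.

Return to the pilot stacks before settling on animal numbers. Make a 3D surface of each from its autofluorescence, and look all around for uncovered submucosal plexus. Retain only wall in which neither plexus has gaps. Mask off the entering bundles, the mucosa and anything in the lumen, then recalculate each value as summed TH over remaining volume.

Write the same inspection and trimming into the follow-up protocol. Whether or not the spread narrows, calculate the number of animals from the mean and standard deviation of these recalculated values.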